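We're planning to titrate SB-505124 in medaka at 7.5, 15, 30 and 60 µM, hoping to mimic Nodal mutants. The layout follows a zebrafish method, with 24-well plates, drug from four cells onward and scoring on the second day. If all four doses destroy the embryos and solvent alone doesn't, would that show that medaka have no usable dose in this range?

Best answer. You have four concentrations but only one age at exposure, and that age was validated in a different organism. A titration speaks only for the stage at which it begins. If the new organism can't tolerate treatment then, even a good dose will look lethal.

Here every well starts during cleavage, so you would be rejecting a range that contains a working concentration, your lowest. Unlike zebrafish, medaka disintegrate when they meet SB-505124 before the blastula stage. Neither the reason nor the dependence on dose is known.

Grow the eggs in plain medium at 28 °C for about 6–8 hours, pick out stage 10–11 blastulae by appearance, and begin the series then, ahead of gastrulation. With 7.5 µM left in, expect whole embryos that lack somites, have severe nervous system defects and are often cyclopic. Judge the range from that series, scoring survival apart from phenotype.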